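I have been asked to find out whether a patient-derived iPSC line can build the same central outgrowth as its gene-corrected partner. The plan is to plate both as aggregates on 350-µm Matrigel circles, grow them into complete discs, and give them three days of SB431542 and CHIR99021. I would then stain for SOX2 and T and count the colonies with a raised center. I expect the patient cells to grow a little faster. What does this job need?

Above all, I should start induction while there is still uncovered matrix on the circles, which means dropping the complete discs from the plan. Aggregate-seeded H9 cells on this island size mostly make domes if they are confluent when these compounds arrive. My lines are different, so an earlier start is my best bet and needs checking in each. If the faster line filled first and domed, I could blame the mutation for a difference in coverage.

For each line, I will divide one aggregate suspension among wells to reach roughly 50%, 70%, 90% and full coverage. The H9 figure of about 250,000 cells per well of a 12-well plate gives me somewhere to start. I will feed with mTeSR1 the next morning, photograph the islands that afternoon, and induce all the wells together.

The induction medium is DMEM/F12 with 1% N2, 2% B27, 1% nonessential amino acids, 1% penicillin and 0.1% 2-mercaptoethanol supplement. It gets 10 µM SB431542 and 3 µM CHIR99021, and I will replace it daily for three days.

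On day three I need confocal side views. A local rise above a flat base counts as a protrusion, whether it is a bell or a ring, and a curve across the whole colony counts as a dome. The stains go in a separate column. Crowded colonies that never protrude usually still have SOX2 in the middle and T at the rim, so a handsome pattern cannot tell me that the density or the shape was right.

Below confluence, more cells tend to give longer protrusions, so my first choice will be the highest coverage at which the corrected line protrudes reliably. The patient series will show whether that line behaves differently across the range. I will then compare the two at matched coverage below confluence, adjusting each line's seeding number to get there.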